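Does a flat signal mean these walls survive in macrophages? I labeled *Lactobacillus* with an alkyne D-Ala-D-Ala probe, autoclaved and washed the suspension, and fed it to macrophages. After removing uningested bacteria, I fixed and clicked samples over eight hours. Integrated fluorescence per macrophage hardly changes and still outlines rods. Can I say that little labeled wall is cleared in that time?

Yes, that is a reasonable reading. A flat curve misleads when living bacteria keep building retained probe into their walls after the wash, replacing label as quickly as they lose it. Yours were autoclaved before uptake, so they cannot synthesize peptidoglycan, and macrophages do not make it either. With incorporation at zero, your ordinary chase directly follows the material you put in.

Go ahead with the usual analysis. Subtract background measured in macrophages fed unlabeled bacteria and put through the same click reaction. Normalize integrated fluorescence per cell to the first time point, and plot the fraction remaining with confidence intervals from independent experiments. Make sure that the images are unsaturated and that macrophage numbers stay steady.

Report that most label remained associated with bacterial outlines for eight hours. Do not force a half-life out of a curve that barely falls, and extend the time course if you need that number. Your conclusion applies to clearance of autoclaved bacteria, since live ones may remodel their walls quite differently.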